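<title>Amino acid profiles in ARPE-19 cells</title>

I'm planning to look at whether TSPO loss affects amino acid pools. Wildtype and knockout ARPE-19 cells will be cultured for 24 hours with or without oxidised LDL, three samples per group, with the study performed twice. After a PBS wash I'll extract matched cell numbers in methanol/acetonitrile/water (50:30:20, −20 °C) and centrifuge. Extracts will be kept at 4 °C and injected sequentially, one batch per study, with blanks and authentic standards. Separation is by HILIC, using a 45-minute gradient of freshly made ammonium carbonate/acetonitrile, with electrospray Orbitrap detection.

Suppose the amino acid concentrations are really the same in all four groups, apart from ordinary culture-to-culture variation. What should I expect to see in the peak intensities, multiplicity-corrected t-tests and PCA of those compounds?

Twelve 45-minute injections take nine hours, or somewhat longer with blanks and standards. Meanwhile, ammonium carbonate can lose ammonia and CO2, and residual PBS can deposit salt in the source. If samples run in group order, the resulting drift could resemble biology. However, with three samples per group and about twenty amino acids, an isolated difference needs to be roughly five within-group standard deviations to survive correction. For culture variation of roughly 10–20%, that means a shift of about 50% or more. Fresh buffer and a conditioned column should give drift nearer 5–15%, which is too small.

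The extracts also wait at 4 °C, but the cold organic solvent has precipitated most enzymes, and most amino acids are stable over this period in capped vials. Free cysteine oxidises readily and deserves separate caution. Glutamine breakdown should be slight.

The PBS wash can release some amino acids, and its salt can suppress coeluting ions, but a brief, uniform wash affects all groups similarly. Oxidised LDL is largely washed away or precipitated, and its remaining lipids mostly elute ahead of the amino acids on HILIC.

The expected result is therefore similar peak intensities with ordinary scatter, usually no significant differences after correction, and overlapping groups on PCA. An occasional uncorrected p-value below 0.05 or a loose chance grouping of triplicates is unremarkable and should not recur. Interleaving the groups keeps minor drift from aligning with them. If both studies are pooled, PCA may separate the batches, without implying any TSPO or LDL effect.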